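When you oxidize a nucleoside's 5′-hydroxyl and olefinate the aldehyde, a route borrowed from thymidine may fail on a modified uridine. Thymidine can go through this chemistry with its base unprotected. With unprotected 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine, oxidation followed by CBr₄/PPh₃ gives extremely low yields and a highly polar compound. Treating this as a sluggish reaction wastes material, because neither heat nor extra time converts that compound. The N3-benzoyl route gives the dibromo-olefin from both uridines in about 50–55% yield over oxidation and olefination.

The unprotected uracil probably takes part in a side reaction. One possible explanation is that the 2′-substituent favors a C3′-endo sugar that brings the aldehyde near the base. Another is that the free imide reacts with the CBr₄/PPh₃ reagent, with thymidine escaping through its 5-methyl group or different conditions. Benzoylation should help either way.

Benzoylate N3 before freeing the 5′-hydroxyl, and copy the whole working sequence before varying its parts. Treat the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature. Detritylate for one hour in 3% trichloroacetic acid in dichloromethane with triethylsilane (3.1 equivalents). Oxidize with IBX (2.5–2.6 equivalents) in acetonitrile for two hours at 85 °C, behind a shield. Cool, filter, and dry the crude aldehyde by co-evaporation with anhydrous acetonitrile. Premix CBr₄ (2 equivalents) and PPh₃ (4 equivalents) in dry dichloromethane for 30 minutes at 0 °C, add the aldehyde dropwise at 0 °C, and stir for two hours at room temperature. Expect about 35% over all four steps.

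The benzoyl is the likely reason this route works better, but not an established one, since the oxidant, 3′ protection or other conditions may also differ from an unprotected procedure. To settle it in your system, take about 0.1 mmol each of the N3-H and N3-benzoyl alcohols through oxidation and olefination side by side with the same reagents, checking crude NMR or LC-MS after each step. If only the benzoyl compound works, protection is the remedy. If both work, skip it. If both fail, suspect the oxidation, moisture, reagents or the substrate itself.

Don't assume that the failure or the remedy carries over to other sugars, bases or olefinations. Leaving the base unprotected is still right for these same uridines in 3′-silylation and routine solid-phase synthesis.

For a 5′-dibromo-olefin from either of these two uridines, start with the N3-benzoyl route rather than forcing the unprotected reaction. For another modified uridine, run the paired pilot before committing material.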